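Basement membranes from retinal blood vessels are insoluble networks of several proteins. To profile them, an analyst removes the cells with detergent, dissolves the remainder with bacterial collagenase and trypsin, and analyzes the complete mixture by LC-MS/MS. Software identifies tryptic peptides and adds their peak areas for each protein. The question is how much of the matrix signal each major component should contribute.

The usual forecast makes collagen IV minor because its cleaved helix escapes the search, but this confuses coverage with intensity. Protein area is a sum of peptide areas, so a few intense peptides can make it large. Each chain leaves a collagenase-resistant NC1 domain in the mixture, probably supplying such peptides. The main trimer contains two α1 chains and one α2, suggesting signals near 2:1. Calculate 100 × summed collagen IV area / total matrix area. Expect roughly a sixth, and check both expectations in replicates because evidence is limited.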